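In 50% serum, protein-coated nanoparticles may give only a tenth of the antibody signal they give in buffer. Wash them before labelling and the signal returns, because the recognized sites never left. Loosely attached serum proteins probably screen them. An antibody's count depends on what surrounds its site as well as on how much target exists.

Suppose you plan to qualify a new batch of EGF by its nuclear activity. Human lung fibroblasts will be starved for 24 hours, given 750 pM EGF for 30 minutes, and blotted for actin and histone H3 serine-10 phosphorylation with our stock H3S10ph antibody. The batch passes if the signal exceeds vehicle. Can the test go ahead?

This acceptance rule rests on a single site whose surroundings vary, and any increase among screened molecules will be overlooked. Here the screen is dimethylated lysine 9, which stops many antibodies from binding phosphoserine 10. Unlike serum proteins, it cannot be rinsed away. In these cells the detectable EGF-induced rise can lie wholly in the doubly modified form, H3K9me2S10ph, so you could discard a good batch. Experience differs among laboratories, so establish what happens in ours first.

1. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose. Accept a dual-mark antibody only if it binds the last alone.
2. Treat cells with vehicle, trusted EGF and the new batch, confirming that cell cycle profiles match.
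3. Block with BSA and probe parallel blots for H3K9me2S10ph and conventional H3S10ph, normalizing each to actin.
4. Judge the new batch on the mark that trusted EGF raises.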